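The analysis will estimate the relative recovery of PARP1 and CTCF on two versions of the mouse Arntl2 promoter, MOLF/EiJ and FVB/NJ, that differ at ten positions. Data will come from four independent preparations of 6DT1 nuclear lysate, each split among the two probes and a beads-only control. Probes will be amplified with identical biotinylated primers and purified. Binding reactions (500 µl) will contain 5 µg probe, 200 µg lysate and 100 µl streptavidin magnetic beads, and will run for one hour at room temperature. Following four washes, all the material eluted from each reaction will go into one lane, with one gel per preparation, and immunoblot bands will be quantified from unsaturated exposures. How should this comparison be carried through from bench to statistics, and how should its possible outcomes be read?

These lanes have no conventional loading control, so a stronger band might seem to reflect heavier loading. However, each pair starts with equal amounts of the same lysate, probe and beads, and the entire eluate is loaded. A difference in recovered protein is therefore the quantity being measured, and equalising eluate protein could erase it. Bead losses during washing should add scatter without consistently favouring either allele.

For each protein, we will subtract local background and the beads-only signal, then calculate the log2 MOLF/FVB ratio within each gel. The four ratios will be tested against zero with a two-sided t-test, with Holm correction for the two proteins. We will report each ratio, the geometric mean and its 95% confidence interval.

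A consistent shift with an interval excluding one will indicate preferential recovery on that promoter version in vitro, whether binding is direct or through partners. A narrow interval around one will indicate similar recovery, while a wide one will be inconclusive. Signal no higher than beads alone will mean that binding was not detected.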